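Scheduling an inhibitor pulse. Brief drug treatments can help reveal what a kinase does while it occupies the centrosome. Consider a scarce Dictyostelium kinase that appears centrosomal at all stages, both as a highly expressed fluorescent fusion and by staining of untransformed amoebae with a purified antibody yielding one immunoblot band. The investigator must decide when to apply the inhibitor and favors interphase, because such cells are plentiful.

The schedule requires native timing, which these observations leave unresolved. High expression can disguise transient binding as permanent, and antibody recognition of a comigrating structural protein could do likewise. Although the latter mechanism is poorly documented and needs testing in depleted cells, concordance is insufficient: an interphase pulse might miss the residence period entirely.

Tag the endogenous locus with mNeonGreen, adding no promoter, and use tandem copies if brightness is inadequate. Check the line against its parent, record time-lapse stacks with red tubulin, and place the pulse over the observed interval of occupancy.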